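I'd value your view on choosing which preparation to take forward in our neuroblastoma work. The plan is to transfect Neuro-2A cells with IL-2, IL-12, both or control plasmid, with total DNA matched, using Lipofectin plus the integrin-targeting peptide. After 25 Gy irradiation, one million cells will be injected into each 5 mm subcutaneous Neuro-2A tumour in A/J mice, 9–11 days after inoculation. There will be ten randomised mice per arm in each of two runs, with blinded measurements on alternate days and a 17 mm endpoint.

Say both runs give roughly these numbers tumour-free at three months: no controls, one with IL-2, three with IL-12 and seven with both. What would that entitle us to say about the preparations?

The first consideration is whether irradiation leaves the cells able to deliver cytokine. At roughly 40 double-strand breaks per gray per diploid genome, 25 Gy produces about one per six million base pairs. A plasmid of around 6 kb therefore has roughly a 0.1% chance of such a break, and a few per cent chance of a nick. A thousand chromosomal breaks largely end sustained division, but most plasmids and the translation machinery remain functional. Secretion should continue for days, and every arm receives the same dose, so radiation is unlikely to create the ranking.

Transient expression must also compete with tumour growth. A 5 mm tumour occupies about 65 cubic millimetres and holds perhaps tens of millions of cells. Reaching 17 mm takes about five volume doublings, or roughly 10–16 days if each takes two to three days. Several days of local secretion, followed by a T-cell response over about a week, fits within that window, though narrowly. Fading expression could explain some failures, but could not manufacture three-month clearances.

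Matching total DNA may give the combination half as much of each plasmid. That would generally work against it, although without dose-response data it limits claims of synergy. Acting independently, the single treatments would clear about 37% of mice, compared with the 70% observed, which is suggestive but rests on imprecise rates.

The pooled results are 0/20 for control, 2/20 for IL-2, 6/20 for IL-12 and 14/20 for both. The combination beats its nearest rival by 40 percentage points (Fisher's exact p roughly 0.03), with agreement between runs. It is the best of these preparations against established subcutaneous Neuro-2A tumours and should go forward, with a clearance rate of about 70% (95% interval roughly 46–88%). IL-12 alone appears active, while IL-2 alone is not distinguishable from control. Synergy, immune memory and activity against distant disease remain separate questions.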